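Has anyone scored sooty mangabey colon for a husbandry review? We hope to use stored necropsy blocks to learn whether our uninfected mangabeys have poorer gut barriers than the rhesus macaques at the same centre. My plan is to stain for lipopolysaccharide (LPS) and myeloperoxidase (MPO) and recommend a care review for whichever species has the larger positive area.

Best answer: A larger area might simply be normal for that species. African green monkeys give you reason to check. In one captive group of adult males, uninfected colon reaches the LPS and MPO levels of some chronically SIV-infected rhesus, yet the lining is mostly unbroken and axillary nodes hardly stain. That has not been established for mangabeys, so find their baseline yourself.

Run healthy, uninfected colon from both species beside known damaged colon in one batch, with negative controls, the same imaging and blinded scoring. Average percent positive area across 9–12 random lamina propria fields at 200× per animal. A common threshold may serve if both baselines are similarly low and far below the damaged samples. Otherwise, use one baseline per species.

Next, measure the share of epithelial length missing claudin-3 in 3–4 stitched composites at 100×, and stain colon and axillary nodes for LPS-core and E. coli. Recommend a care review on the combined weight of departures from baseline, breaks and spread, even if only some are present.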